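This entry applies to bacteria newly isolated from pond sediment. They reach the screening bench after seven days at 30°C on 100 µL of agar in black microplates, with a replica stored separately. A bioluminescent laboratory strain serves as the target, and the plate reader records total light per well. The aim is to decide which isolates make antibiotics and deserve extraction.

1. Suspend the reporter in nutrient broth. In an agar overlay, poorly diffusing antibiotics can spare a luminous ring at the wall, making a strong producer read as negative. Grow the reporter to OD600 0.4, adjust to 5 × 10^7 CFU/mL, dilute 1:100 in the broth, and dispense 100 µL per well.
2. Run triplicates with reporter-only wells, reporter-free blanks, nonproducers and a hydrophobic-antibiotic producer. Few reporters have been validated, so these controls must show that yours works.
3. Keep plates humid at 30°C and measure at 24 hours. Measure again at 48 hours to catch slower producers.
4. Score a hit only at or below the blank mean plus four blank standard deviations. Ordinary competitors also reduce light, so partial loss is unreliable.
5. Photograph one plate in the dark, because a summed reading cannot reveal a ring.
6. Recover hits from the replica and confirm them by inhibition zones or extracts in broth. Competition and strong acid can also darken wells. This prescreen misses weak producers and cannot rank potency.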